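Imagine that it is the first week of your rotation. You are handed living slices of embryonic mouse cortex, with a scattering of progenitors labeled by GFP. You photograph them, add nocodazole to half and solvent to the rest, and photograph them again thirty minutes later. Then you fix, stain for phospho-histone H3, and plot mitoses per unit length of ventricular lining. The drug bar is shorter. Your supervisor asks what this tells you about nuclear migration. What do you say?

Think of ink dots on an elastic band. Pull it, and you have fewer dots per centimeter without losing a dot. Nocodazole can do that to cortex. The cells turn squat, the wall thins, and the lining gets twenty to thirty percent longer. Your bar drops by about a fifth from geometry alone.

So before answering, measure the stretch. Follow the curved lining between the same landmarks in both photographs, and divide after by before. Divide the drug's ratio by the solvent's ratio, and call that s. Now multiply your treated density by s. Show your supervisor both densities and s, with its uncertainty carried through.

Not all laboratories agree about this stretching, so look for yourself. Did your GFP cells move apart? Did the endfeet enlarge? If their area says the sheet stretched equally in both directions, sections of a set thickness need s squared, and your bar could end up taller.

Only what remains deserves a biological explanation. Even then, the drug can prolong mitosis, so measuring blocked arrivals means watching live nuclei.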